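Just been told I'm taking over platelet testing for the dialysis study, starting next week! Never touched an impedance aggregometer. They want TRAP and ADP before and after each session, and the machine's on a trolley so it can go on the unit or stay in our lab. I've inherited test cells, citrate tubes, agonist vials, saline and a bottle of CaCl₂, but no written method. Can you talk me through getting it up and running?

Start with a few practice runs on healthy blood this week, and ask the study lead for any earlier settings so your results match. I'd keep the machine in the lab if it's a short walk away, since samples need to rest anyway. Otherwise, park it on the unit.

Assuming it's a Multiplate, warm it to 37 °C and run the electronic control. Check the CaCl₂ label, as you need 3 mM in saline (150 µL of 1 M made up to 50 mL). Reconstitute the agonists as their inserts direct and freeze single-use aliquots.

Fill citrate tubes completely, invert gently and keep them at room temperature, testing at a consistent 30 to 60 minutes. Keep that wait even on the unit, because very fresh blood can read low with ADP and, in calcium diluent, with TRAP too. A rushed sample could then look like an effect of dialysis.

Connect a test cell, check its stir bar, and add 300 µL warm diluent and 300 µL blood. Incubate for three minutes, add 20 µL agonist (final ADP 6.5 µM or TRAP 32 µM) and record the area under the curve over six minutes. Repeat if the two electrode traces disagree. If healthy blood reads flat, check stirring, then try fresh agonist.

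Take the first sample before heparin and the second at a fixed point, always from the same access, discarding any catheter lock thoroughly. Get a blood count both times, because fluid removal and platelet changes shift the readings, and record the heparin dose and antiplatelet drugs.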